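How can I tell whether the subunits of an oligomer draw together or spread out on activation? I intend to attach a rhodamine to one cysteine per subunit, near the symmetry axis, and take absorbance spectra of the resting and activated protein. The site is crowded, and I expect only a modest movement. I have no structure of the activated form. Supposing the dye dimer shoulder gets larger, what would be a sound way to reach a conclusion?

The customary reading is that more dimer means closer sites, but it overlooks the need for the dyes to align face to face. In detergent-solubilized, single-tryptophan KcsA with heavy tetramethylrhodamine labeling at the inner gate, acid opening separates the sites and produces more H-dimer. That behavior isn't established for other proteins, dyes or triggers. Still, whenever dyes could touch in both states, your default should be that stacking can go up or down.

1. Consider reach. If one state puts the sites too far apart for dye contact, the customary reading is sound. A modest movement at a crowded site gives you no such assurance.

2. Prepare two batches, one with about 0.4–0.6 dyes per subunit and another with about 0.05. Most labeled oligomers in the second will contain just one dye.

3. Record both states' spectra using the same heavy batch. Subtract blanks and divide dimer by monomer absorbance, which is A520/A554 for tetramethylrhodamine. Treat a shift as marking a change of state.

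4. Measure anisotropy for both batches in both states: r = (IVV − G × IVH)/(IVV + 2G × IVH). Here I is intensity, the letters give vertical or horizontal excitation and emission polarizers, and G = IHV/IHH.

5. For each state, calculate D = r(sparse) − r(heavy). This is the additional depolarization from homo-FRET, energy transfer between like dyes, which strengthens as they approach.

6. Confirm that activation leaves the fluorescence lifetime unchanged. A shorter lifetime raises anisotropy and could imitate separation. If it changes, rely on independent structural evidence for direction.

7. Keep the result qualitative, since distances require modeling both dimers and mixed labeling.

Once the lifetime check passes, conclude that the sites spread if D falls and that they draw together if D rises, whichever way the shoulder goes.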